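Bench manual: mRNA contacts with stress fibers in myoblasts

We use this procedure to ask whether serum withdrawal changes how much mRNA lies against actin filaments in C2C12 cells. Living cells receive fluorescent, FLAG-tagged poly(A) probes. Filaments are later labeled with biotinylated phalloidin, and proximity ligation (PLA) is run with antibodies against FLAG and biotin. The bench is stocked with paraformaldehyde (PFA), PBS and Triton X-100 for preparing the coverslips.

Use the usual PFA fixation. After live-cell hybridization, the protein partner decides the fixative. When that partner is antibody-detected vimentin, PFA can lower PLA signal relative to methanol and acetone despite normal staining. Here the partner is F-actin detected through phalloidin, whose binding methanol disrupts, so PFA is the right choice.

1. Return cells to growth medium for 15 minutes so they recover from probe delivery.
2. Fix for 10 minutes with 1% PFA in PBS, which preserves phalloidin binding.
3. Apply 0.2% Triton X-100 for 5 minutes to let the detection reagents in.
4. Label with phalloidin and run PLA. Titrate the antibodies from two- to twentyfold below their immunofluorescence concentrations, because excess antibody raises background.
5. Include untagged probes and cells with depolymerized actin to establish specificity. Both should give very few puncta.
6. Collect whole-cell stacks and divide puncta by RNA probe volume, since labeling varies between cells. Compare fed and serum-starved cultures as relative values, because only some molecules are labeled.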